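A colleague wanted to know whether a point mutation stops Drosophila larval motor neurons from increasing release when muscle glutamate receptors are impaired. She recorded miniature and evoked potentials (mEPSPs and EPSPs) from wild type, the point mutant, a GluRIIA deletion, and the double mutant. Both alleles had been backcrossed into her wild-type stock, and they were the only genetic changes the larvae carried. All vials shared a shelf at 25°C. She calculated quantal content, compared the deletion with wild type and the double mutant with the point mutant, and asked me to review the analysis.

Keep the comparisons as they are, with wild type as the reference for each single mutant.

Wild type becomes a misleading reference when the experimental larvae carry a muscle Gal4 driver. The driver alone can shrink miniatures and raise quantal content, so it needs its own control. Rearing at about 29°C or above creates a second difficulty, because heat combined with receptor impairment can make compensation fail without any defect in a homeostasis gene. Her larvae carry only the backcrossed alleles and grew at 25°C. Neither cause is present, so she needs no driver cross or cooler repeat.

The analysis can be finished in the ordinary way.

1. Apply the same recording quality criteria to all four genotypes, and check that resting potential and input resistance are comparable.
2. Divide mean EPSP by mean mEPSP at each junction to obtain quantal content.
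3. Compare the point mutant with wild type to see whether it changes baseline transmission.
4. Divide the deletion's mean quantal size and quantal content by the wild-type values, calling the ratios m and q. Full compensation gives q close to 1/m and a preserved EPSP. This establishes whether compensation works under her conditions.
5. Calculate the same ratios for the double mutant relative to the point mutant, and confirm that m has fallen by a similar amount. A q between 1 and 1/m means partial compensation, while a q of 1 or less means none.
6. Report the ratios with their uncertainty, and test directly whether the increase in release differs between the two backgrounds.

If the deletion compensates and the double mutant does not, she can reasonably conclude that the point mutation impairs compensation. The four groups she has recorded are the right ones to answer her question.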